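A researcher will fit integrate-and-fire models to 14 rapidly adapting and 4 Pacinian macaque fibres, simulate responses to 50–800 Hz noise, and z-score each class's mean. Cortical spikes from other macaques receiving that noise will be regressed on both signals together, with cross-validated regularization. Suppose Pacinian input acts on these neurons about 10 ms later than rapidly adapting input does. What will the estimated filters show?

I picture a cortical neuron during the noise. A burst of vibration recruits both fibre classes, and the neuron feels the rapidly adapting volley first and the Pacinian volley about 10 ms later. Over seconds to minutes it adapts, but that mainly changes its gain, and any latency shift should be small and largely shared.

Could I confuse the two inputs because they follow the same stimulus? They are correlated, but fitting them together credits each with what it uniquely predicts. Their different frequency tuning across 50–800 Hz provides that independent variation. Regularization may broaden the filters and leak a little weight between them, but erasing a 10 ms separation would require nearly interchangeable signals.

I also wonder about borrowing just four Pacinian fibres from other animals. These fibres lock to vibration very precisely and behave similarly across macaques, so I would expect timing errors of roughly a millisecond or two, well short of ten. Z-scoring changes scale without moving anything in time.

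I therefore expect the filters to recover the delay, with the Pacinian filter's main feature, whether excitatory or suppressive, lying about 10 ms further back from the cortical spike than the rapidly adapting filter's. Both will also include the common travel time to cortex.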